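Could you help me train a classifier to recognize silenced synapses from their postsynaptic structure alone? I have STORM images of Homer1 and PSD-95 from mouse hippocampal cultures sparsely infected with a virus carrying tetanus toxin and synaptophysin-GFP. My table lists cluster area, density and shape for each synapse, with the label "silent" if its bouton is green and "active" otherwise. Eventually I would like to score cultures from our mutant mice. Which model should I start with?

Fix the training labels before choosing a model. Toxin expression too weak to give visible GFP can still destroy VAMP2, so your "active" class may hold many silent synapses. Dropping dim boutons will leave them there, and the classifier will be penalized for recognizing them correctly.

1. Build a new training set. On one day, give sister cultures either your current virus or its reporter-only counterpart, keeping both sparse.
2. Take "silent" examples from green boutons in the toxin wells and "active" examples from green boutons in the reporter wells. Exclude target cells with GFP in the soma or dendrites.
3. Validate both classes on parallel coverslips by staining for intact VAMP2 and loading FM dye during depolarization. Check the dark boutons as well, since how often they are silenced is poorly established.
4. Start with regularized logistic regression, holding out whole preparations for testing.

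Compare network activity between the wells, since the model could learn a culture-wide difference. Before scoring mutants, test it on synapses that share a dish and whose release status you have verified individually.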